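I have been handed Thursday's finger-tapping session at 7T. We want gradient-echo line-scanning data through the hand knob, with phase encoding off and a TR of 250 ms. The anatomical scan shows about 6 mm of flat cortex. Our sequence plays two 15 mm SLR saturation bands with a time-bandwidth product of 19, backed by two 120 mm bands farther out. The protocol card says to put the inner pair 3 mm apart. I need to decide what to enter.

Can I take that spacing as given? I would distrust it if thick vendor slabs formed the line, because their gradual edges can leave a strip far wider than the displayed gap. I would then have to calibrate downward, perhaps into overlap, and lose centre signal doing so.

Here, though, thin, sharp bands form the edges, and the thick ones only suppress distant tissue. I can expect roughly 4 mm, which fits this patch. I will enter 3 mm, take the routine phase-encoded image for width, centring and fat, and run the task.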